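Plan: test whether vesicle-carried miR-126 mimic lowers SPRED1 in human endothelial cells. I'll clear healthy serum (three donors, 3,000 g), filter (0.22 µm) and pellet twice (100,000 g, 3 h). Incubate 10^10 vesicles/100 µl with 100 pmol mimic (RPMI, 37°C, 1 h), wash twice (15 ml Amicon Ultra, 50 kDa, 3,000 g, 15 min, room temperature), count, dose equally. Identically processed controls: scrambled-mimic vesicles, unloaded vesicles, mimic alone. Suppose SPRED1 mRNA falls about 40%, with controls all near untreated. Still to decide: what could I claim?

The filter washes will lose some vesicles and may rupture or clump others. Could that produce the drop? It would have to affect the miR-126 preparation differently from the controls. Scrambled-mimic vesicles get the same amount of similar RNA, the same incubation and the same spins, so they should suffer equally. Counting comes after washing, so losses are corrected at dosing. Any remaining damage would more likely weaken delivery than lower SPRED1, and unloaded vesicles sitting near untreated show that processed particles don't lower it themselves.

The scrambled control ties the effect to the miR-126 sequence. The mimic-alone control shows that free mimic surviving the washes isn't sufficient without vesicles. SPRED1 is an established miR-126 target, and a 40% fall is a reasonable size for miRNA repression.

With the effect consistent across the three donors, I can claim that serum vesicle preparations loaded with miR-126 mimic deliver it in active form to human endothelial cells, lowering SPRED1 mRNA by about 40% at this dose, and that this requires both the miR-126 sequence and the vesicle preparation.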